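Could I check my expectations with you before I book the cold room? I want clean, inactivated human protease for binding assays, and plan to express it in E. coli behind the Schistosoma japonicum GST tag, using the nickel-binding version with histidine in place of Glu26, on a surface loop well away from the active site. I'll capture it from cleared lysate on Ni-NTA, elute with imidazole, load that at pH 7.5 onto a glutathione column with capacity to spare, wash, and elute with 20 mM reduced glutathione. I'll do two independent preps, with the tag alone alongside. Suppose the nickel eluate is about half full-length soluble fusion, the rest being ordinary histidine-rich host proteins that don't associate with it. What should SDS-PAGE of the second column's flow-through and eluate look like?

Let's draw the two columns and ask what each one recognises. Nickel selects exposed histidines, which is why our fusion arrives with host proteins. Glutathione resin selects a folded GST binding site. Our contaminants lack that site and don't associate with the fusion, so they have no way to follow it through the second step.

Could replacing Glu26 have damaged the tag? To spoil capture, it would have to unfold the domain, disrupt the dimer or substantially weaken glutathione binding. We are changing one surface loop residue well away from the site, and such changes are usually tolerated. The fusion is also soluble, which is encouraging, and spare column capacity should absorb a modest affinity loss. Your tag-alone prep will show directly whether the variant binds.

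What about the imidazole we carry over? It doesn't compete for the glutathione site, and pH 7.5 suits binding, so we can load directly. We should load slowly, because GST binds fairly slowly, and check the elution buffer's pH after adding the glutathione, which is acidic at 20 mM.

We should therefore see the host bands in the flow-through and early wash, looking like the nickel eluate with its main band largely removed. A faint residual fusion band would be unremarkable. The eluate should show one dominant band at the protease's mass plus about 26 kDa, going from about half of the protein to, as a rough estimate, 90% or more. The tag alone should give a band near 26 kDa. Go ahead and book the cold room.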